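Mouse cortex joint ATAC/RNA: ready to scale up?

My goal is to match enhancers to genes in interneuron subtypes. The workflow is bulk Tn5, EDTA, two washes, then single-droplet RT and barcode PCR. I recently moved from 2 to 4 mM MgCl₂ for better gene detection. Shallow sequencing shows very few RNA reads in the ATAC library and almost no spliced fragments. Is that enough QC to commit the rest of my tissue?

Accepted answer: You still need FRiP, the fraction of ATAC reads in peaks. Keep filtering crossover reads by the constant sequence following the barcode, but unwanted genomic fragments pass that test, and higher magnesium produces more of them. The suspected sources are Tn5 that outlasts your washes and resumes cutting after lysis, plus stray adapters acting as primers.

You needn't give up the improved gene detection. Make your master mix so that each droplet receives:

- 4 mM MgCl₂
- 1 µM nonamplifiable duplex DNA, to divert Tn5
- 0.5 µM oligo complementary to the Tn5 adapter, 3′-blocked against extension

Before scaling, run aliquots of a single cortex prep at 2 mM and at 4 mM with neither additive, each separately, and both. With depth equalized, the full mix should land close to 2 mM on FRiP and match bare 4 mM on RNA UMIs per nucleus. Confirm that the oligo doesn't hamper your barcode primers.

Don't be surprised if one additive does about as well as two. Including both is a reasonable default, although there is no established synergy.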